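Cut a loop out of a DNA polymerase, watch activity collapse, and you might announce that the loop is essential. You could be wrong. The customary cut can also remove a hinge residue that contacts DNA, and putting back that residue alone can revive the enzyme.

Now take the gene regulator YAP. A mutation used to break its contact with one partner, TEAD, also weakens association with another, SRF. Responses in mammary cells disappear, and TEAD gets undeserved credit. Each experiment removes more than its designer counted.

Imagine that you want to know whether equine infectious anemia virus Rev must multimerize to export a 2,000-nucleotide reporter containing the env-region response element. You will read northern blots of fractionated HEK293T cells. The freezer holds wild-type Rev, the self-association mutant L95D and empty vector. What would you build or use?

If you reach for L95D, self-association is your loop, the thing you meant to remove. Is there a hinge? As it happens, yes: the substitution also spoils nuclear localization. Export would vanish, and you would infer a need for multimers that this RNA probably lacks.

So put back what you never meant to lose. Here that means adding an SV40 nuclear localization signal to the C-terminus of L95D. The repair is partial, so don't interpret small deficits. You can also use E109K, which localizes normally but keeps some self-association. Run a 5,000-nucleotide version alongside, expecting it to suffer more, and don't extend the short reporter's verdict to longer RNAs.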